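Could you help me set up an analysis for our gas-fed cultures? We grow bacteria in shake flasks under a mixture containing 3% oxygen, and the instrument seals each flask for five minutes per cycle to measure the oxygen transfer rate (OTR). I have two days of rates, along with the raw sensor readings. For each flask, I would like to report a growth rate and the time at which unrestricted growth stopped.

The usual approach treats everything before the plateau as exponential, but at 3% oxygen this underestimates the growth rate and dates the slowdown hours late. Expect a long, rounded shoulder. Headspace oxygen falls during closures and across cycles as respiration increases, shrinking the driving force for transfer. This probably contributes to the rounding, although the link is unproven.

Plot ln(OTR) against time and take the growth rate from the straight section alone. Report the first sustained departure as the end of unrestricted growth. Then inspect your raw oxygen readings for dips and downward drift.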